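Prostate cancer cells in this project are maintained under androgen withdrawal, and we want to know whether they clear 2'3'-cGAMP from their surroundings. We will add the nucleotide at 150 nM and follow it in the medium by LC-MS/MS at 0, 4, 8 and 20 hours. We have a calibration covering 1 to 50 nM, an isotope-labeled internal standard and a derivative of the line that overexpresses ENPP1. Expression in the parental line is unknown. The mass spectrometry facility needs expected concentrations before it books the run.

Expected concentrations. The withdrawal medium will contain 10% charcoal-stripped fetal bovine serum (FBS), so we will tell the facility to expect close to 150 nM throughout the time course wherever cells supply no active ENPP1. Ordinary FBS hydrolyzes cGAMP through soluble ENPP1. Although charcoal treatment is aimed at small lipophilic molecules and spares most protein, the treated serum can lack this activity. Preparing the late samples for trace analysis would therefore risk putting them far above the highest calibrator.

Procedure. Cultures will be washed to remove any ordinary serum and given fresh withdrawal medium. The arms will be medium alone, parental cells and overexpressing cells, with each cell type also tested with an ENPP1 inhibitor added 30 minutes before cGAMP. The other wells will receive no protective inhibitor, since it would conceal cellular hydrolysis. The first aliquot will be taken immediately after dosing, and every aliquot will be quenched in cold solvent containing internal standard.

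Total dilution, including the quench, will equal the expected concentration divided by a mid-calibration target of 10 nM. This gives 15-fold for all baseline, medium-only and fully inhibited samples, even at 20 hours. Remaining samples will be injected at both 15-fold and 5-fold dilution.

Calculations. At each time, recovery will be the dilution-corrected concentration divided by its starting value. Loss attributable to cells will be 1 − (recovery with cells / recovery in medium alone).

Checks. Stability in stripped serum rests on an observation with one commercial product, with no established mechanism or exact half-life. We will therefore accept our lot only if medium-only recovery is nearly complete. Loss confined to wells with cells will be assigned to their ENPP1 only if the inhibitor reverses it and carryover of ordinary serum has been excluded.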